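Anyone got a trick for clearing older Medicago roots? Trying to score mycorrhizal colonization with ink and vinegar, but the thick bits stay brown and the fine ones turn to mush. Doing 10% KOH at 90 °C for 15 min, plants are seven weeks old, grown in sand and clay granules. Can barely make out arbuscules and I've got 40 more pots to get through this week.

Split the roots by thickness and score only the fine and medium laterals. No single KOH time suits both, and the thick, old roots have few active arbuscules anyway. Just sample every pot the same way.

1. Cut washed laterals into 1 to 2 cm pieces and put them in biopsy cassettes, so you can process many pots together without handling softened roots.
2. Clear in preheated 10% KOH at 90 °C for about 6 to 8 minutes. Try 5, 8 and 12 minutes on spare roots first, and pick the shortest that leaves them translucent.
3. Rinse, then soak in vinegar for 5 minutes, since leftover alkali spoils staining.
4. Stain in 5% ink in vinegar at 90 °C for 3 to 5 minutes.
5. Destain for 20 minutes in water with a splash of vinegar, and mount in 50% glycerol.

If the fine roots still collapse, try KOH overnight at room temperature. If you need the thick ones, give them 20 to 30 minutes hot, then bleach in fresh 3% hydrogen peroxide with a little ammonia until straw coloured, and rinse well before acidifying.

Faint arbuscules in well cleared roots point to the ink, and Sheaffer black is a good one to try. Meanwhile, you can harvest all 40 pots into 50% ethanol, where the roots keep for months.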